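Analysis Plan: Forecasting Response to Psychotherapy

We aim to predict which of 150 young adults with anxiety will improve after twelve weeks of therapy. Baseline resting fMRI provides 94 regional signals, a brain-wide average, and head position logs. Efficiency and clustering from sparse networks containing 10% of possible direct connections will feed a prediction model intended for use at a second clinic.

To limit the model's reliance on head movement, we will regress each regional signal on the brain-wide average, with an intercept, and run graphical lasso on the residuals. Merely including the average as another series would leave the features' motion dependence untouched. Graphical lasso alone carries that dependence at around 5–25% density, shedding it only in denser networks.

Evidence for this is limited, and regression can distort group differences. Before training, we will therefore compute features with and without regression and compare their correlations with mean framewise displacement by paired bootstrap.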